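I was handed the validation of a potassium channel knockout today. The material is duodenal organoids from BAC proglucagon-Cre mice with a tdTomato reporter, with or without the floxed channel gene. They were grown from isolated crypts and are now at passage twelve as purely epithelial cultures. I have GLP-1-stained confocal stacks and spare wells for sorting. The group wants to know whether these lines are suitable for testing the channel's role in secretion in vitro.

I should start with which cells could have lost the gene. In an adult intestine, this driver also marks hormone-negative mesenchymal cells inside the villi. If I were explaining a mouse phenotype, I would add vimentin and α-smooth muscle actin and count the lamina propria separately. But these are long-passaged epithelial cultures, and the question concerns only what happens in the dish. There is no stroma to label or to affect secretion, so the ordinary validation will do.

I will count cells positive for both tdTomato and GLP-1 in each line. Dividing by all GLP-1 cells gives me coverage, and dividing by all tdTomato cells gives me specificity. A red cell has not necessarily lost the channel, so I will also sort red cells and check the deleted allele and the transcript.

If targeting is good, we can go straight to basal and stimulated GLP-1 release, normalised to total GLP-1 content. I will treat lines from separate mice as the replicates.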